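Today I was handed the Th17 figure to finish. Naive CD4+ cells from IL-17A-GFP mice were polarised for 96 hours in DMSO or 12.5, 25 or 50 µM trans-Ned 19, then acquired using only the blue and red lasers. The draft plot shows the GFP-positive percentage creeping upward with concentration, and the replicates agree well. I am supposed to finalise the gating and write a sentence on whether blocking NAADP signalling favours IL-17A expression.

Normally I would gate on the DMSO control and copy that gate across, but this assumes that negative cells stay equally dim at every dose. Trans-Ned 19 can contribute green signal even without the UV laser. That alone could produce our upward creep, and it would repeat just as faithfully as real induction.

I therefore need a repeat with wild-type cells polarised in DMSO and at all three concentrations, washed and acquired exactly like the reporters. The 99.5th percentile of each wild-type sample becomes the cutoff for reporters at that concentration only.

Evidence for this background is limited to one lab, so I will measure ours as f, the share of treated wild-type cells above the DMSO gate. If f climbs as much as the draft curve does, background could explain the figure. The estimate (observed − f)/(1 − f) should land near my newly gated values.

Real induction may remain, and I would confirm it by ELISA and with BZ194 while tracking division. For now, my sentence will say that the increase is unresolved.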